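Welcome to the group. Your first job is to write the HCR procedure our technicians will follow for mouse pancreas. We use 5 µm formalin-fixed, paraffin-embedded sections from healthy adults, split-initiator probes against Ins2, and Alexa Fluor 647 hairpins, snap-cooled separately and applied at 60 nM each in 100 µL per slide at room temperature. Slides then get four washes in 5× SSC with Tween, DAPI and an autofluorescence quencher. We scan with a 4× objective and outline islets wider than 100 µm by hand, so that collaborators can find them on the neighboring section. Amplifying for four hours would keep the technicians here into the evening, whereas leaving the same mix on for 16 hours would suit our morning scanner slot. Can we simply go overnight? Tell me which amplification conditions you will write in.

Overnight amplification at 60 nM is the usual HCR condition, but it is meant to make ordinary transcripts visible, and Ins2 in beta cells is extraordinarily abundant. So my first question is whether the hairpins could run short. Your 100 µL contains 6 pmol of each, and dense initiators might draw that down locally. However, a 5 µm section holds very little tissue, and islets typically make up only one or two percent of a healthy pancreas. Even if growth did level off, it would do so because the islets were already loaded with fluorophore. That could distort a comparison of expression, but you only need their positions.

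Short amplification also matters when single molecules must remain separate dots. At 4× you won't resolve those anyway, and a solidly filled islet is easier to trace. Could longer growth enlarge the outline? The polymers stay tethered to their targets and are tiny beside a 100 µm islet. Glare from an overexposed scan could nudge a borderline islet over your cutoff, but that is an exposure matter that could arise at four hours too.

Then there is background, which has longer to accumulate. Split initiators suppress amplification from stray probes, separately snap-cooled hairpins remain largely closed overnight, and your four washes remove the free ones. Pancreatic autofluorescence doesn't depend on amplification time, and the far-red dye and quencher already address it. The pancreas is rich in RNase, but that chiefly threatens RNA before fixation, so I wouldn't expect twelve extra hours at this stage to matter. What does change with time is evaporation, since 100 µL spread on a slide risks drying by morning.

So yes, go overnight, and I'm confident it will serve your maps. I will write in 16 hours at room temperature in a dark, sealed, humidified chamber, using 100 µL per slide with each separately snap-cooled Alexa Fluor 647 hairpin at 60 nM, followed by your existing washes, DAPI and quencher.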